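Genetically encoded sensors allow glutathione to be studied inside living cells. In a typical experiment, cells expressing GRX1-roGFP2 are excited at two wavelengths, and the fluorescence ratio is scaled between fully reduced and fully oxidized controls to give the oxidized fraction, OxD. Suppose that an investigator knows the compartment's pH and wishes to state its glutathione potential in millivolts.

A quick conversion with the customary −280 mV may come out about 10 mV too oxidizing. That midpoint belongs to free roGFP2, and the purified fusion titrates roughly 10 mV lower. The shift could be real in cells or an artifact of titration.

For absolute values, equilibrate both proteins for 2–3 hours in degassed DTT redox buffers at pH 7.0, and find the potential at which each is half oxidized. At 25 °C, calculate E = midpoint + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7) mV. Use your own construct's midpoint, and state it with the pH.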